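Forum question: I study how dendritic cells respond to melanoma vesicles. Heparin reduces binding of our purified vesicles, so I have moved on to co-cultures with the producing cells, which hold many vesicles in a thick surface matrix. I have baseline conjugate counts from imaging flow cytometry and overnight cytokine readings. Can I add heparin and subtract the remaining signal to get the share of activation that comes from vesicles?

Best answer: That subtraction assumes heparin still blocks, which your purified vesicles cannot tell you. A matrix may shield embedded particles, and heparin's long, charged chains may link that matrix to the responding cell. This is the proposed reason why heparin can raise contacts and interferon when plasmacytoid dendritic cells meet HTLV-1-infected cells. The evidence is thin even there, so treat the direction in melanoma as unknown.

Titrate heparin within each donor, holding the cell ratio constant. At 4–5 hours, harvest gently, fix, and divide image-confirmed conjugates by the sum of conjugates and single cells of both types. Read cytokines in parallel wells the next day. Run purified vesicles alongside to confirm that this heparin batch competes, and give dendritic cells a soluble agonist with and without heparin to check their responsiveness.

If pairs and cytokines rise while the agonist response holds steady, heparin is probably promoting adhesion, and your subtraction is meaningless. Even an unchanged signal could reflect shielding. Measure vesicle transfer separately, since it need not follow activation.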